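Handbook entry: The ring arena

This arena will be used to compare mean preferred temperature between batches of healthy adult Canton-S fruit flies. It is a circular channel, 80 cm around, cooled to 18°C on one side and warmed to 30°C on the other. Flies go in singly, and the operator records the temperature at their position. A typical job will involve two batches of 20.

The customary half-hour per fly fills whole days, during which Canton-S preference warms. On straight 30 cm gradients, three minutes gives these flies much the same average as 10–20, but this ring needs its own check.

1. Alternate batches within a fixed two-hour daily window, to match time of day.
2. First read about 12 flies per batch at 3, 10 and 20 minutes, varying release points, because early readings might reflect travel.
3. If readings drift, wait until they level off. If flies keep circling, average several readings.
4. If individual readings and the batch difference hold steady, save time by using three minutes.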